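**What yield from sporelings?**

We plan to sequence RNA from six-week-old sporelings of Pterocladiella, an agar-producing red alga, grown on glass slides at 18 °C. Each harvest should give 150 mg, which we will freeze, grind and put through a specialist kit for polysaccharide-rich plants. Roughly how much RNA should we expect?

**Best answer**

Your method is matched to a broad chemical label, and such labels group substances that behave very differently. Precautions against one of them can cost recovery without helping against another.

Here the label is "polysaccharide". Columns probably struggle with the alginate and phenolics of brown seaweeds, which is where CTAB excels, but agar producers need no such special treatment. They can give under 1 µg with a specialist kit, so you might wrongly decide that sporelings contain little RNA.

Try plain guanidine lysis and a standard silica column. Agar-producing reds yield around 10 µg this way, roughly four or more times what CTAB gives, and generally in better condition. I only suspect that sporelings will match this, so divide pooled powder between the two kits in triplicate. Among preps that yield enough, choose on integrity, aiming for a 28S/18S ratio of 1.0 or above.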